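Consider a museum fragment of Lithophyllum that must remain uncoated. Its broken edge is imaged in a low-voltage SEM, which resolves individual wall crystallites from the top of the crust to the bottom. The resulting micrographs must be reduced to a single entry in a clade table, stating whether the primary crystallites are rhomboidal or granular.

An imaged outline depends on tissue, wall layer and viewing angle, whatever the voltage.

Tissue matters most. A plant with rhomboids can show irregular grains in its perithallus and usually its epithallus, possibly through recrystallization. Since either type can produce grains there, extra images of grains cannot separate them. It follows that we should score where plates are regular, in the hypothallus, either at the base or overgrowing a buried conceptacle.

Next, primary mineral lies outermost and is scarce in cross walls. We therefore aim between neighbouring filaments, outside the radial rods and lumen lining.

Finally, a thin plate projects as a rod when viewed from its edge. We therefore require face-on outlines, about 0.3–0.4 µm across, in several cells, and enter the tissue beside the shape. Lacking hypothallus, we try epithallial and meristem side walls, where grains alone leave the answer undetermined.

The first premise has only modest qualitative support, and experience elsewhere is mixed. Test it by imaging each tissue of a sequenced specimen at your settings.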